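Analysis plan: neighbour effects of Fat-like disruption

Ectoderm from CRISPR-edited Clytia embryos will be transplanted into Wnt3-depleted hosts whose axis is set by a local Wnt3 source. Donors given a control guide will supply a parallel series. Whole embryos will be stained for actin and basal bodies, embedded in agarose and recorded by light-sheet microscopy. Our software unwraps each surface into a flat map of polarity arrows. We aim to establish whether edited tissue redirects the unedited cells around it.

Classify every transplant's integration in the original volume, before unwrapping and with basal bodies hidden. Poorly integrated tissue can act as an aboral pole and redirect distant host cells without any edit, and unwrapping discards the shape that reveals this.

1. Using ungrafted ectoderm as the reference, flag any transplant that protrudes, forms a rosette, or has a smooth border ringed by elongated cells.
2. Restrict the primary analysis to flush, unflagged transplants. Report the others separately, with their frequency in each series, because editing might impair healing.
3. Record distance from the Wnt3 source. Treat nearby negatives as uninformative, since the source can mask reversal.
4. Compute atan2(Δy, Δx) from apical centroid to basal body in the local surface plane, with oral at zero. Tally offsets under 1 µm as unpolarised.
5. Compare circular means and spreads inside the transplant and on its oral, lateral and aboral sides, with embryos as replicates.

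A core polarity defect predicts aboral reversal with normal oral and lateral neighbours, whereas poor integration predicts a radial field. Evidence for these patterns is limited, so any effect will be checked in flat mosaics made by blastomere injection.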